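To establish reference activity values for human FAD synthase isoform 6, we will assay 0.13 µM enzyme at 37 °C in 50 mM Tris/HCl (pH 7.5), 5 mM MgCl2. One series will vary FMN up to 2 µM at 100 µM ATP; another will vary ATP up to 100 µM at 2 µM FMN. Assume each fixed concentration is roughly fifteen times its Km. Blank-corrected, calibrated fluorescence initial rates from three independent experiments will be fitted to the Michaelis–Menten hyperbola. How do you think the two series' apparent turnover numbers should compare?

Each series extrapolates to saturation of the varied substrate while the other stays at about fifteen times its Km. Each should therefore return about 15/16, or 94%, of the true turnover number. The two series also share their highest point, 2 µM FMN with 100 µM ATP, which anchors both curves near the same plateau.

Could the fitting method separate them? A double-reciprocal plot can shift estimates by magnifying errors in the slowest rates, but both series here are fitted directly and approach saturation, so weighting has little room to move either plateau. The enzyme concentration is comparable to the implied FMN Km of about 0.13 µM, so a Km fitted against total FMN will run high. At 2 µM, however, the enzyme binds at most about 7% of the FMN, and the fitted maximum should shift by only a few percent.

The two apparent turnover numbers should be essentially the same, agreeing within ordinary experimental error and lying close to the true kcat.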